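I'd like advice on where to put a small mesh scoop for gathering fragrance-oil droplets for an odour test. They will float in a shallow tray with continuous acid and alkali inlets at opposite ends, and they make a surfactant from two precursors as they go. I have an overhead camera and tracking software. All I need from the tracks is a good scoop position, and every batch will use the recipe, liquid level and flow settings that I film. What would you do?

Most people would overlay the tracks and put the scoop where traffic is heaviest, and that is right for your job. Extra controls matter when tracks are offered as evidence that a surfactant causes the flow, because acid and base feeds can keep some amine-aldehyde droplets circling with no product present. You will be collecting under the very conditions you record, so the route is useful whatever powers it.

Film a normal batch throughout the intended collection window. Draw several candidate lines on the video, each as wide as the scoop's mouth and lying across the local direction of travel. Count how many different droplets cross each line per minute. Use crossings because a crowded but stagnant corner may deliver very little.

Confirm the ranking on a second batch, then lower the scoop at the best line with its opening facing the arriving droplets. Watch briefly and nudge it if the mesh deflects them. Clamp it there and start collecting with your full recipe.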